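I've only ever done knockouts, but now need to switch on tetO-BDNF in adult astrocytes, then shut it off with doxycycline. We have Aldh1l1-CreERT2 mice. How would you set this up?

I'd add a Cre-dependent tTA line, such as ROSA-LNL-tTA, and make triple transgenics. Tamoxifen permanently removes the stop in astrocytes, tTA drives BDNF, and doxycycline shuts it off. Make sure you order tTA, since rtTA works the other way round.

1. Test the linking line early. Unlike a knockout, this needs sustained expression after recombination, and some tTA lines drive responders weakly or not at all. The ztTA line can fail with neuronal CreER drivers despite its stronger promoter, though astrocytes may differ. Ask for evidence in adult astrocytes, or cross to a tetO reporter, but neither guarantees BDNF expression. Ai14 only tests Cre.

2. Cross Aldh1l1-CreERT2 to the tTA line, then cross double carriers to tetO-BDNF. With unlinked, heterozygous alleles, one pup in eight is a triple, or one in four if the tTA parent is homozygous. Allow seven to nine months to reach adults.

3. At eight weeks, give tamoxifen in corn oil at 75 mg/kg intraperitoneally for five days, then wait three to four weeks.

4. Switch off with 200 mg/kg doxycycline chow, allowing about two weeks for expression to fall.

5. Before expanding the colony, pilot three or four triples each in the uninduced, induced and switched-off states. Measure BDNF by ELISA, and localise transgene RNA alongside Sox9, since secreted protein won't identify its source.

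6. For the experiment, include oil-treated triples, induced triples left on normal chow, and littermates lacking tetO-BDNF that receive both drugs.

Watch for seizures and weight loss, both possible with excess BDNF. Aldh1l1 is also active in liver, so collect some in the pilot. If you find expression before tamoxifen, raise the mice on doxycycline, accepting a slower onset after withdrawal.

If you only need one region, or the linking line proves weak or silent, inject AAV5-GfaABC1D-tTA into adult tetO-BDNF mice and verify astrocyte specificity. That also saves most of the breeding. For short BDNF pulses, Cre-dependent rtTA is an alternative, although getting enough doxycycline into the brain is harder.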